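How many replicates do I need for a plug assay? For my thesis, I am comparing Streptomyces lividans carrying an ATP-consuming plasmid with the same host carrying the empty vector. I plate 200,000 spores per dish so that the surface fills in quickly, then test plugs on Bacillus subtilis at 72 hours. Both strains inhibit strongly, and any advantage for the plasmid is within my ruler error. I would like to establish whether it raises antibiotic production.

Lowering the spore count is likely to help more than adding replicates. A surface that fills quickly probably also starves quickly, which can start antibiotic production in the vector strain. You may be comparing two cultures that are both short of energy.

Aim for 1,000 viable spores per dish by spreading 100 µL of a 10⁴ per mL suspension. Give every 9 cm dish 20 mL of R2YE with no added phosphate, as extra phosphate can repress both strains. Grow them at 28 °C and sample equally covered patches at 72 hours, plus a day either side.

That count is only a starting point, and not every lab sees the density effect. Test it by including 10,000 and 100,000 spores. Then spend your independent replicates on the condition where growth is consistent and the vector strain barely inhibits, with cellophane cultures for dry weight.

Convert a diameter difference Δd into an approximate ratio using 10^(Δd/b), where b is the diameter gained per tenfold increase in extract concentration. If the zones remain alike, use LC-MS before calling the result negative.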